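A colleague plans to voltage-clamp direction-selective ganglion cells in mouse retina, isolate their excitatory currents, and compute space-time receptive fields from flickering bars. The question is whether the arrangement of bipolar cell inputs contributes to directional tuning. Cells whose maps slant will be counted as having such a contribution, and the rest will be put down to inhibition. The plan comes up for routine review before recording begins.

The second category needs revising. In simulated ganglion cells, gradients in input receptive field size or surround produce direction selectivity without distinctively marking the bar-noise voltage map, and center size nearly matches kinetics in strength. Whether clamped currents share this blind spot needs checking. Add glutamate imaging of individual inputs, first confirming in a few cells that differences between entry-side and exit-side inputs can be resolved against repeat variability. Then regress width, surround and kinetics against position along the preferred axis. Until then, report cells with upright maps as unexplained.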